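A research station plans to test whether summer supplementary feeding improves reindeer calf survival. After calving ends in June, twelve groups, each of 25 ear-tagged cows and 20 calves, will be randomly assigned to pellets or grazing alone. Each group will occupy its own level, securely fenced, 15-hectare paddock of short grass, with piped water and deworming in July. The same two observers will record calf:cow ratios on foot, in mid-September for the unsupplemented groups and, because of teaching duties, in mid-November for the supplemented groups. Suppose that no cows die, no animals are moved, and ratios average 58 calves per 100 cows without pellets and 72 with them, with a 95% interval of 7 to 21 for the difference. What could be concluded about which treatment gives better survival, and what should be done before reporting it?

My first concern is that treatment and counting date are completely confounded, so I need to work out which way that could push the result.

Calving is over, the paddocks are secure, and no cows die or move. The true ratio can therefore only stay level or fall. The unsupplemented groups, at 58 in September, could have been no higher by November. The supplemented groups had two extra months in which to lose calves and still stood at 72, so the timing works against pellets.

Could the counting itself favour November? In free-ranging herds I would worry about hidden calves, seasonal segregation and large calves being mistaken for cows. Here the same observers count small, enclosed groups on level, short grass, and the cows are tagged and known in number. Mistaking older calves for cows would in any case lower the November ratio. Deworming and water are common to both treatments, while randomising twelve separate groups covers chance paddock differences, taking the interval as comparing those groups.

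Every group began at 20/25, or 80 calves per 100 cows. I therefore get survival of 72/80, or 90%, to November with pellets, and 58/80, or 72.5%, to September without them. The difference in ratios is 72 − 58 = 14, and its interval of 7 to 21 excludes zero.

I conclude, with high confidence, that pellets improved calf survival under these conditions, and I would expect a same-day November comparison to have shown a gap at least as large. No further fieldwork is needed. I would report the result with both dates, explaining that 14 calves per 100 cows is a conservative estimate of the advantage by November.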